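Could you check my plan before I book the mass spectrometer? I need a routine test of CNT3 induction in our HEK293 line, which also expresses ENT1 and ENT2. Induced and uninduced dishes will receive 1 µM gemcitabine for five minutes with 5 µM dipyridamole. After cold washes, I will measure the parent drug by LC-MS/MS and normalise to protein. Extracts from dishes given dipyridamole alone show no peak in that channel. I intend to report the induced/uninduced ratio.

Your plan is sound, and you can book the instrument with dipyridamole left in.

Full ENT blockade can work against a fold-change assay when the analyte is something cells contain naturally, such as unlabelled uridine. Controls can then rise, perhaps because the native compound is trapped. Cells do not make gemcitabine, and your inhibitor-only extracts confirm that nothing contributes to its channel. There is no native pool to inflate your denominator, and blocking ENT1 and ENT2 should help limit drug entry into the controls.

Equilibrate triplicate dishes in uptake buffer for at least 20 minutes at 37 °C. Add the warm drug and inhibitor solution for your five minutes, wash four times with ice-cold buffer, and extract in methanol. Keep your drug-free dishes as routine blanks, and check that the uninduced samples lie within the quantifiable range.

Divide the protein-normalised induced value by the uninduced value, and base the pass threshold on your own reliable batches. You would need to revisit the inhibitor if you changed substrate.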